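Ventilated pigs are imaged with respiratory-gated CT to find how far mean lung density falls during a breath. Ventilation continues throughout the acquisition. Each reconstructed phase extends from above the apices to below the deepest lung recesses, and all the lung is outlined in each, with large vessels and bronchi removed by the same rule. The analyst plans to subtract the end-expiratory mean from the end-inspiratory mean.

The usual approach is direct subtraction, and its flaw appears when the two images contain different tissue. In a thin fixed slice above a pig's diaphragm, inspiration brings in lung from nearer the hila, where density is higher by roughly 3 HU/mm. For gradient g and caudal shift d, observed change = tissue change + g × d, so the fall is understated. Findings on that gradient differ among laboratories, and anyone using one slice should measure it in adjacent slices.

The extra term exists only because tissue crosses the boundary of the sampled region. Here the region is the entire lung at each phase. Whatever leaves one slice enters another that is also counted, so the exchanges cancel and there is no term to remove.

Go ahead as planned. Average over all lung voxels in each phase and calculate change = inspiratory mean − expiratory mean. Means of −520 HU in expiration and −610 HU in inspiration, for example, would give −90 HU. Report that as the whole-lung change, without adjusting it or calling it conservative.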